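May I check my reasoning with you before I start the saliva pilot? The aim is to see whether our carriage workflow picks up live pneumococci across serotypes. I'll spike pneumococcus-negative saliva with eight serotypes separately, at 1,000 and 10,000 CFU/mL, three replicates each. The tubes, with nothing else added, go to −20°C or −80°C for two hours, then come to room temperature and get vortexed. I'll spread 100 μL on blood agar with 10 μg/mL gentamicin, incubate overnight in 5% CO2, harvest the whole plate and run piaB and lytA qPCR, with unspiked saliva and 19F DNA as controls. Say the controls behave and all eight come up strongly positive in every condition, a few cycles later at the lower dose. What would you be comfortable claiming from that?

You're plating about 100 or 1,000 CFU. Only a small fraction of the harvest reaches each PCR, so DNA from that inoculum alone would give a late signal at best. Strong positives mean the cells grew on the plate.

I did wonder about freezing without glycerol, since some cells will die. But that can only lower the signal, and to matter it would have to leave almost no survivors at the lower dose. You have strong positives there at both temperatures, so whatever one short freeze cost, it didn't prevent detection. The delay of a few cycles fits a tenfold smaller input, although culture enrichment makes Ct only a loose guide to starting numbers. The negative unspiked saliva ties the signal to your spikes.

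I'd be comfortable claiming that the workflow detects viable pneumococci of all eight tested serotypes in saliva at both 1,000 and 10,000 CFU/mL, after two hours at −20°C or −80°C and one thaw, without cryoprotectant.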